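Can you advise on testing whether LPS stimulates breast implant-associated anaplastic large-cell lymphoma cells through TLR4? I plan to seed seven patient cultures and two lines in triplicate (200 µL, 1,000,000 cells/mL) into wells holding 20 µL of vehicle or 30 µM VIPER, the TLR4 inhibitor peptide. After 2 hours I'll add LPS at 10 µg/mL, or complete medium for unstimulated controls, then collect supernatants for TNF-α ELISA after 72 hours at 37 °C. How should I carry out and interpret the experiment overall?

I start from the fact that LPS-induced TNF-α assays were built around monocytes and macrophages, which have TLR4, MD-2 and CD14 and respond within hours to nanograms per mL. These lymphoma cells are of T-cell origin and may have little CD14, so a high dose and longer incubation are understandable. At 10 µg/mL, however, lipoprotein contaminants can stimulate TLR2, so I would use ultrapure LPS and serum-containing medium to supply soluble CD14.

Next I wonder whether any peptide might lower TNF-α. VIPER has a cationic delivery sequence that could stress cells or bind LPS. But 20 µL of 30 µM in 220 µL gives only about 2.7 µM, where substantial toxicity is unlikely, and your VIPER wells without LPS will help reveal general suppression. Sequestration would have to remove most of a very large LPS dose despite competing serum proteins. I doubt that would dominate, and the matched control peptide CP7 checks it directly.

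That dilution makes me think more about incomplete blockade, since the peptide can degrade over 72 hours. This would weaken a negative result without undermining a positive one. If you meant 30 µM final, you need 20 µL of about 330 µM, with toxicity checked at that dose.

I would go ahead with vehicle, VIPER and equimolar CP7, each with and without LPS, keeping the two-hour pretreatment and matching volumes. At harvest, spin out the cells and count viable ones, since the cultures start dense. For each culture, subtract the matching unstimulated TNF-α value and compare the LPS-induced increments. If VIPER shrinks that increment while CP7 and viability are unremarkable, I would conclude that LPS drives TNF-α at least partly through TLR4. If the increment persists, titrate VIPER or try TAK-242 before excluding TLR4. A culture with no increment cannot tell you which receptor is involved.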